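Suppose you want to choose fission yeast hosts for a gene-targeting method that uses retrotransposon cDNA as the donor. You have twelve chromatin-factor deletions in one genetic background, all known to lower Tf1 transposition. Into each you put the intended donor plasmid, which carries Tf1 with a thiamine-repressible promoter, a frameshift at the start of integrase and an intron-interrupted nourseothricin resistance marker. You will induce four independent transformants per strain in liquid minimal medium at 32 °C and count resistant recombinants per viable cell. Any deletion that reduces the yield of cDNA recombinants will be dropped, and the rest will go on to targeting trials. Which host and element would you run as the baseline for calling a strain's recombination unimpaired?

All twelve deletions lower Tf1 transposition, but that could reflect a defect in integration alone or in earlier steps that a cDNA donor also needs. The frameshift at the start of integrase leaves Gag, protease and reverse transcriptase intact upstream, so the donor should make cDNA without being able to integrate it by the normal route.

A resistant colony requires that the transcript was spliced and reverse transcribed, and that the restored marker ended up somewhere heritable and expressed. With an intact element, both integration and recombination would produce such colonies. A wild-type host carrying intact Tf1 would therefore set the bar too high, and deletions with normal recombination could be dropped. Here every test strain carries the frameshift, so a parent with that same element removes the integrase contribution from both sides. Comparing the deletions only with one another would conceal any defect they share.

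The unprocessed plasmid should not confer resistance, because the intron interrupts the marker, and spontaneous nourseothricin resistance should be rare. The cDNA can recombine with the plasmid as well as with related chromosomal sequences, but both events are real cDNA recombinants, and the later trials will measure targeting itself. Counting per viable cell allows for poor survival, and four independent transformants should expose an early jackpot or an odd plasmid copy number.

A chromatin deletion might also reduce promoter activity or cDNA production, lowering the count without harming the recombination machinery. That would matter for a claim about mechanism. It does not undermine this selection, since the rule concerns yield from the intended donor, and a host that makes too little cDNA is a poor host for the method.

The baseline I would run is the undeleted parent of the same background carrying the identical integrase-frameshift plasmid, with four transformants induced and plated alongside the deletions. Strains that match or exceed it within replicate scatter go forward. My only added check is a thiamine-repressed culture of that parent, to confirm that the induced yield stands well above background. I am confident that this is the right comparison.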